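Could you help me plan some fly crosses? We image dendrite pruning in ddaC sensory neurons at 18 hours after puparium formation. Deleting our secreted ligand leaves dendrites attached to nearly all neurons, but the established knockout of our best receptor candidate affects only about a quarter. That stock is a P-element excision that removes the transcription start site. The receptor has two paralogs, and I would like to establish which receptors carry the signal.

The usual move is to cross in the paralog mutants, but that assumes your excision makes no receptor. Its coding sequence may still be expressed from another start site, supporting most of the pruning.

Blot early pupal extracts beside wild type. Unless protein loss is convincing, delete the coding region and verify that no isoform remains. Compare that null, the excision, the ligand deletion and wild type for frequency and severity of defects. Cross in the paralogs only if the verified null is still milder than the ligand deletion.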